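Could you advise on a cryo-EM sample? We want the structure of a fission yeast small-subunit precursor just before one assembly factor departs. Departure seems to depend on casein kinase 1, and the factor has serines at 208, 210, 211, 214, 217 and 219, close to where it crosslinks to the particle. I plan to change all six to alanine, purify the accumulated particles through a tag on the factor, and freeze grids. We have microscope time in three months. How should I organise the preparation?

Your structure depends on having an allele that really traps the factor, and the six-alanine version may not. Since these serines lie near the contact, changing all of them could weaken binding and let the factor depart without phosphate. You could get healthy cells with no accumulated intermediate, even though your kinase model is right. Fewer substitutions may give a much better trap, so spend the first month comparing alleles built in one batch.

1. Make alanines at 211, 214 and 217 your leading candidate, because that spacing suits casein kinase 1. Serine 208 is also in register, so adjust the choice using conservation and any site mapping.
2. Add the 211/214 and 214/217 pairs, the triple plus 208, and the 208/210/219 mutant to assess what the outer serines contribute to attachment. If the spacing proves a poor guide, use the two halves and a central overlapping group.
3. Keep the six-site allele in case the sites substitute for one another, and make the glutamate triple.
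4. Score growth and sucrose gradient profiles against the tagged wild type and the deletion, if viable. Choose the allele with the most particle-bound factor.
5. Confirm by northern blot that later rRNA processing stalls. Inhibition of wild-type cells upon overexpression would add support, as would recovery with glutamates, though these do not always imitate phosphate.
6. Assay the variants with purified kinase. Should the six-site protein be less phosphorylated but support better growth, test whether salt strips it more easily. That would also warn you that it could fall off during purification.
7. If retention is modest, cross the best partial alleles to a mild mutant of a nearby subunit that assists displacement.

Scale up only after this. Such masking is documented too narrowly to promise that a triple will win, and weakened attachment remains the likely explanation rather than a proven one. Let your gradients decide what goes on the grids.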